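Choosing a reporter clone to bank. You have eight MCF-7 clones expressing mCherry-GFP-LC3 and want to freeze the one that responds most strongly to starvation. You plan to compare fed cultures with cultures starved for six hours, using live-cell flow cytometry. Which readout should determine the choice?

Ranking by colour ratio risks discarding a responsive clone, since mCherry can decline nearly as much as GFP by this time. Reports conflict between laboratories, so inspect both channels in every clone, fed and starved, with and without bafilomycin A1. Use the ratio if red is stable throughout. If bafilomycin-sensitive red loss flattens it, treat cells expressing mCherry-GFP without LC3 identically. For each colour, calculate 1 − (clone's starved/fed mean intensity)/(no-LC3 starved/fed mean intensity). Bank the clone with the strongest reproducible losses.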